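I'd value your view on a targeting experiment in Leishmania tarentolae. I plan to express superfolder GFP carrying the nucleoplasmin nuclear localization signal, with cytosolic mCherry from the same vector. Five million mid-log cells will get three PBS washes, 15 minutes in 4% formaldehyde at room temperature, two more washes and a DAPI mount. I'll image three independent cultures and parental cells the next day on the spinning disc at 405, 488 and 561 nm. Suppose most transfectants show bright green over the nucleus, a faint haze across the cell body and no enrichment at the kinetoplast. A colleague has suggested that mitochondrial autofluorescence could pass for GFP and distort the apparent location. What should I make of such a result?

Let's draw the cell, with its nucleus, its kinetoplast and a single mitochondrion branching through the body. Mitochondrial flavins can emit green under 488 nm excitation, and formaldehyde can add some background. To mislead us, though, that signal would have to rival bright superfolder GFP and coincide with the nucleus. We would expect it to be weak and to follow the tubules and kinetoplast region, where we see no enrichment.

Does the background cancel against parental cells? With the same fixation, overnight wait and imaging settings, it should. Drug selection or expression load might shift flavin levels modestly, but that could only plausibly affect the haze.

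Could the nucleus look bright merely because it occupies a thick part of the cell? Optical sectioning limits that, and mCherry shares the same geometry, so a higher green-to-red ratio in the nucleus shows real enrichment.

We should read this as successful nuclear targeting by the nucleoplasmin signal. Any haze above the parental level is probably a small cytosolic GFP pool, as expected for a protein of roughly 30 kDa that can diffuse back through nuclear pores. Autofluorescence may contribute to that haze, but it does not change the localization.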